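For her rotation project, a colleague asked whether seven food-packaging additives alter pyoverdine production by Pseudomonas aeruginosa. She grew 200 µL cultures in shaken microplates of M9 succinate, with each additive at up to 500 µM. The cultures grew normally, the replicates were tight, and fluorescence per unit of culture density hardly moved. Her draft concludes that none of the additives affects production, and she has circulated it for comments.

Most people would confirm this by repeating the plate in King B. Agreement would settle little, because the cells would still be in wells. Limited oxygen there may restrict control production enough to hide inhibition, even for a compound that would more than halve production in a flask.

She should change the vessel. All seven additives should go into Erlenmeyer flasks filled to one-tenth with M9 succinate and shaken at about 180 rpm, using 500 µM provided growth stays normal. A parallel plate should share the inoculum, medium, solvent and temperature. Each format needs solvent controls, compound-only blanks and at least three biological replicates, harvested at a comparable growth phase.

She should then divide blank-corrected fluorescence by density and estimate each format's treated-to-control ratio with its confidence interval. Intervals excluding a meaningful change in both would support her conclusion for those conditions. A disagreement calls for reporting both and testing a dose series in the responsive vessel.

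How often plates miss effects is unknown. Until she checks, her conclusion must say "in microplate cultures."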